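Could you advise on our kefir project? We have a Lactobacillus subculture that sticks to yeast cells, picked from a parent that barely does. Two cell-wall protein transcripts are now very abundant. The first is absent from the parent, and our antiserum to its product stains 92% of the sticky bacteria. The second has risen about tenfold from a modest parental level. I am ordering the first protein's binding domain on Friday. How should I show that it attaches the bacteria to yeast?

Order both domains on Friday. Picking sticky bacteria enriches everything they display, so your first protein could be unique and stain almost every cell while the second does the attaching. Some parental transcription does not rule the second out.

Measure each domain's binding to yeast beside a non-binding control. Raise antibodies to both, stain both cultures, and titrate Fab fragments against the aggregates alongside irrelevant Fab. Choose the protein for which staining, binding and disruption agree. Failing both functional tests suggests a passenger, but failing to block is inconclusive by itself.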